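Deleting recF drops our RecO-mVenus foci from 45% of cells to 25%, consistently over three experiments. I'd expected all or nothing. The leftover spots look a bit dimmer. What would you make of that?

It could still be all or nothing, because the leftover 25% may be background. Weakly expressed free fluorophore can give dim, apparently immobile spots at fork-like positions in about that share of cells, even when the untagged parent is blank. This isn't seen on every setup, so check mVenus alone under recO's transcription and translation signals, at similar brightness. If it matches the mutant, you have no detectable binding without RecF, though brief or sparse binding remains possible.

If the mutant clearly exceeds that control, my best bet is that RecF helps RecO accumulate or stay at its sites, but isn't required to get it there. RecO binds the SSB C-terminal tail directly, and RecO with RecR can load RecA without RecF, so a partial effect is quite reasonable. Fewer, dimmer foci are what you'd expect if each site holds less RecO or holds it more briefly.

In that case you may not have lost as many sites as it seems. If every focus dims, some will fall below your detection threshold, and the survivors will look only slightly dimmer because you've excluded the faintest. Test this with your existing images by scaling down the background-subtracted wild-type spot intensities and reapplying the cutoff. If one factor reproduces both the 25% and the mutant's intensity distribution, general dimming is enough to explain it. If not, you may have two classes of site, with the brighter class needing RecF.

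The other thing to exclude is an indirect effect of the deletion. Compare total fluorescence per cell and run a blot, since less intact RecO-mVenus would give the same picture. Also check growth rate and cell length, because fewer forks could mean fewer foci. In both E. coli and B. subtilis, recF lies between dnaN and gyrB, so the deletion can disturb its neighbours. Restoring 45% with recF at an ectopic locus would settle that, and if it fails I'd remake the mutation as a small markerless change.

For the next imaging session, I'd run wild type and the mutant side by side with a replisome or SSB marker, with and without UV or mitomycin C, and include both the untagged parent and the mVenus control. Excess foci that sit at forks, ignore damage and disappear in non-replicating cells would suggest basal SSB binding. If they increase after damage, that points to RecF-independent recruitment to repair sites. A short time-lapse would then tell you whether RecF changes how often foci appear or how long they last.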